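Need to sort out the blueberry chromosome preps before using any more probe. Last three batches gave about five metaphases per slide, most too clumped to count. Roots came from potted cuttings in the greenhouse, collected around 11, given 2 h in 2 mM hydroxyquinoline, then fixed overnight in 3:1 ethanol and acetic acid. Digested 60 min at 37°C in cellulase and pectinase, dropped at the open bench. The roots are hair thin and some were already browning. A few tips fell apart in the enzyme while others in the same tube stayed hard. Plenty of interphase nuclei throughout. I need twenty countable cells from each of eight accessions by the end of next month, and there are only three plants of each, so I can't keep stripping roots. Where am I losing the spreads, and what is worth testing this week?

You're probably losing them at the roots. Ageing, browning tips divide little, and mixed ages digest unevenly. Set the root balls on moist sphagnum and take only plump, white new tips, allowing two to three weeks.

This week, test your most vigorous accession in this order:

- Compare white root tips with the tiniest leaves from growing shoots, which could spare your roots entirely.
- Compare 2 and 4 hours of hydroxyquinoline, since shorter chromosomes separate better.
- Rinse out the fixative and digest matched tips for 30, 60 and 90 minutes. Persistent cell clumps mean underdigestion.
- Drop at about 50% humidity, or squash in 45% acetic acid if clumping persists.

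Screen by phase contrast, scoring total metaphases for tissue quality and the countable fraction for spreading. At four countable cells each, five slides cover an accession.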